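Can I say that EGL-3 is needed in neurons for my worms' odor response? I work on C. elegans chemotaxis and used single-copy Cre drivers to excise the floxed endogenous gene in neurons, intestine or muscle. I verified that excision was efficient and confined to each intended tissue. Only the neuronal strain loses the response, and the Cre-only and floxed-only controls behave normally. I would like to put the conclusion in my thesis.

Yes, you can. Locating a convertase's function gets tricky when the evidence is transgenic rescue, because added enzyme sometimes works from tissues that make no detectable substrate, perhaps after secretion. This varies among labs and phenotypes, so anyone relying on rescue should try several tissues and check by removing the native gene.

You excised the endogenous gene, so there is no artificial enzyme supply to mislead you. With your controls, the straightforward interpretation is right. Report that neuronal EGL-3 is required for the normal odor response.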